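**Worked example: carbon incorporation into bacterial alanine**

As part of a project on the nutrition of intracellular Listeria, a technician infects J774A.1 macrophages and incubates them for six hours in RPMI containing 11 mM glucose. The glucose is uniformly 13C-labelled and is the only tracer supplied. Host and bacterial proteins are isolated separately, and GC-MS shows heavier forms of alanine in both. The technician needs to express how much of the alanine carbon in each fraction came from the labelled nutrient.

Glucose in the medium is a concern when the tracer is glycerol, because small amounts can prevent labelling of both these macrophages and their bacteria. Here glucose is itself the tracer and its carbon has reached both fractions, so the usual calculation applies without any change of medium.

Correct the alanine distributions for natural abundance. Percentage 13C excess is then 100 × (f₁ + 2f₂ + 3f₃)/3, where f₁, f₂ and f₃ are the fractions bearing one, two and three labelled carbons. Report host and bacterial values separately, remembering that bacterial alanine may be partly imported.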